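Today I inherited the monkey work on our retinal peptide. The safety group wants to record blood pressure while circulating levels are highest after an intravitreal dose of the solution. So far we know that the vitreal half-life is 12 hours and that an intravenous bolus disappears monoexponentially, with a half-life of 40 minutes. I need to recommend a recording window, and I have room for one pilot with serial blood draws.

A plasma curve like this arises as peptide leaves the vitreous, makes its way to blood and is cleared. Our measurements cover only the first and last events. The middle one could be almost as slow as the first, and ignoring it could put our recordings many hours too early.

I therefore need two simulations. Both empty the vitreal amount A at k1 = 0.058/h and clear the central amount C at k5 = 1.04/h. One delivers k1·A straight into C. The other inserts a transit pool B:

dB/dt = k1·A − k2·B

dC/dt = k2·B − k5·C

Direct delivery peaks near 3 hours. With k2 = k1, the peak moves to about 1/k1 + 1/k5, or 18 hours. I'll also shift k2 threefold each way.

Support for this delay is thin and inconsistent across labs, so the pilot must decide. I'll request frequent draws from the first hour through 36 hours, plus a tail to 72. Holding the measured parameters constant, I'll estimate k2 and see which model follows the rise, peak and decline before booking the recordings.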